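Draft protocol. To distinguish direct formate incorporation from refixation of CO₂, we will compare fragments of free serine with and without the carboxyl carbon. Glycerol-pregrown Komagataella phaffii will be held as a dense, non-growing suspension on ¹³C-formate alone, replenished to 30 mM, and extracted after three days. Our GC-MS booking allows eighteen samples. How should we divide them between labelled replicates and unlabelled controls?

Comments. Any division of these samples would stake them all on one distant endpoint. If the signal is cleared in the meantime, replication only measures its absence more precisely. Vaccine researchers face this when monkeys test negative by PCR months after challenge, although immune memory suggests an infection that was probably suppressed or cleared.

Here the perishable evidence is label in serine's non-carboxyl carbons. If it sinks below detection, you could wrongly reject direct incorporation. On formate alone, serine labels within 2 hours but loses enrichment by 72 despite feeding, probably because starving cells release unlabelled carbon from biomass. Settle the timing first, and allocate the samples accordingly.

1. Assign four labelled cultures and four controls to about 24 hours.
2. Assign three labelled samples and two controls to 2 hours, and the same to 72 hours to measure the decline.
3. Determine residual formate every 5 to 12 hours, and take the main harvest early if consumption falls sharply.
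4. Base the fragment comparison on that main harvest, accepting a drop in the unlabelled fraction only if it exceeds both control error and replicate scatter.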